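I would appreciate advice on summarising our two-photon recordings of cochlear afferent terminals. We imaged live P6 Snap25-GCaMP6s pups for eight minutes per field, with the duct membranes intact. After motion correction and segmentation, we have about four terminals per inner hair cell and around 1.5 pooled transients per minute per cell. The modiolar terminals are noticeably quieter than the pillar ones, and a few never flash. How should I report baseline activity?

You can report these rates with the standard analysis. Quiet terminals are a particular concern after neonatal viral delivery, when weak expression probably lets small transients vanish into noise. Your pups carry Snap25-GCaMP6s, which is already the appropriate labelling, and your terminal counts and pooled rate are in the expected range. Lower activity on the modiolar side is also normal.

Express each trace as (F − F0)/F0, taking F0 as its baseline. Keep peaks that exceed twice the trace's standard deviation and have a width at half maximum above 200 ms. Divide each terminal's count by eight to obtain events per minute. For the hair cell figure, combine its terminals and treat peaks within one second as a single event.

Present pillar and modiolar rates separately as well as overall, and show the variation between animals. Include the terminals that never flash in the denominator of your active fraction, describing them as having no detected events in eight minutes. Call the results calcium transient rates, since imaging does not count every spike.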